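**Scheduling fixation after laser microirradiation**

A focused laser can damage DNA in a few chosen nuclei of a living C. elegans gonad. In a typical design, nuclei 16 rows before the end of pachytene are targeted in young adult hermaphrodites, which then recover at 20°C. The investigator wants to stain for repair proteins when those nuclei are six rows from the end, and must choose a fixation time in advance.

Calculate the wait by dividing the rows crossed in each region by that region's speed. Nuclei leave the transition zone at about 1.2 rows per hour, but slow to 0.79 between rows 20 and 12 from the end, and to 0.57 thereafter. This journey therefore lasts 4 ÷ 0.79 + 6 ÷ 0.57, or nearly 16 hours. Fixing at 10 hours, as the traditional hourly rule suggests, would catch the nuclei near row 9. Because these speeds are approximate and damage may alter progression, verify them by following a photoconverted histone band in irradiated animals.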